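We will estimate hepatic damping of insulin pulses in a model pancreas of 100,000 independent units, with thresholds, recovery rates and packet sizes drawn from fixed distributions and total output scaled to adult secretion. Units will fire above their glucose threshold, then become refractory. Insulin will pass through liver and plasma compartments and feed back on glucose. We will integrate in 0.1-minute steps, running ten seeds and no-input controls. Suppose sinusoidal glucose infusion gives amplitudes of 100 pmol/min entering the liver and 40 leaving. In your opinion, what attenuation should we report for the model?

Scaling 100,000 units to adult output makes each packet larger than it would be with roughly a million islets, raising random fluctuations about threefold. That would matter if the noise approached the driven amplitude. However, sampling error in the population's properties is only around 0.3%. If units fire roughly every five to ten minutes, each step contains 1,000–2,000 events, giving noise of 2–3% that averages down further over whole cycles. The liver also receives the same signal that you measure as its input, so unit number should barely affect the ratio.

The integration step can add smoothing of its own, but 0.1 minute gives 50 or more points per cycle for periods of five minutes or longer. With stable integration, that error should be small beside a fall from 100 to 40. Glucose feedback shapes the incoming pulse, which your measured input already accounts for.

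I would report 60% attenuation of absolute pulse amplitude, equivalent to a transmission ratio of 0.40 or about −8 dB, at the infusion period and mean secretion tested. This includes hepatic extraction, so give the mean fluxes alongside it to show whether the pulses also shrink relative to their mean.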